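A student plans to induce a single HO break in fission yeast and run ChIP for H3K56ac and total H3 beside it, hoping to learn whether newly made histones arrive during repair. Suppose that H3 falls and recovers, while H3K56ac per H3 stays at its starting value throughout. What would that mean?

**1. Would this show that reassembly failed, or that no new H3K56ac arrived?**

It would show neither. The loss and recovery of total H3 shows reassembly. At a budding yeast HO break repaired by single-strand annealing, histones also return without a rise in the ratio, because sirtuin deacetylation keeps the mark from building up. In fission yeast, that is a risk to check.

**2. How should the student check?**

Split a culture and run it with and without 25 mM nicotinamide, a sirtuin inhibitor. Sample closely from induction through repair, since the budding yeast signal fades even with the drug. At the break and an uncut locus, calculate (H3K56ac IP/input)/(H3 IP/input), relative to each culture's precut value. Follow repair and H3 recovery in both.

**3. How should the outcome be read?**

A rise only at the treated break, with similar repair and H3 recovery, fits masking by deacetylation. Equal rises at both loci, or shifted repair, suggest a broader drug effect. If neither culture shows a rise, confirm cutting, drug activity and antibody specificity before accepting the negative.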